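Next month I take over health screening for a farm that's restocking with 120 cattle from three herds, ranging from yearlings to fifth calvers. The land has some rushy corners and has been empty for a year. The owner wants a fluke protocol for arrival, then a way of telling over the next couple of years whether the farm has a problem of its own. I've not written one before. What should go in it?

Build it around quarantine treatment, then annual testing of homebred youngstock.

On arrival, house each source separately and test 10 to 15 per herd, across ages, by serology and coproantigen. With the prescribing vet, give oral triclabendazole at 12 mg/kg. Retest coproantigen positives after two to three weeks, since resistance occurs, and use closantel about seven weeks after arrival if it fails. Check dairy restrictions first, as milkers may need oxyclozanide after 12 weeks housed. Keep everyone off the rushes until follow-up faeces are negative.

A year empty doesn't guarantee clean land, because snails and wildlife can maintain fluke. Each housing, test sera from 10 to 15 homebred first-season grazers over six months old, initially substituting seronegative yearlings. Seroconversion indicates local transmission, so fence wet corners and treat after housing. Request abattoir liver reports too. Positives in purchased cows don't by themselves implicate your land, since flukes that escape treatment may keep them positive for years.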